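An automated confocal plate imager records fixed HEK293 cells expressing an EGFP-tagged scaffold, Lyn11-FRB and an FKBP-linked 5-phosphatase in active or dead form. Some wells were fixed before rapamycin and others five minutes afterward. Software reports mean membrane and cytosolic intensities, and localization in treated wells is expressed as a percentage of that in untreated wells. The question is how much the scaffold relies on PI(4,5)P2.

Define localization as L = 100 × M/(M + C), with M and C the membrane and cytosolic means. Cytosolic light enters the membrane mask, so even free EGFP gives a positive floor, F.

Let B be the baseline. Removing a fraction f of the localization above the floor gives a normalized readout of

R = 100 × [B − f(B − F)]/B.

Complete release therefore gives 100 × F/B. If B is three times F, a third remains. If B is 1.25 times F, 80% remains.

Lyn11-FRB can itself lower B. Every well contains it, including dead-enzyme wells, and normalization relabels B as 100%. Full release can thus resemble indifference to the lipid.

B must consequently be measured without the anchor too, especially since this effect's generality is unknown. Compare raw L for scaffold alone, scaffold plus anchor, the full system and free EGFP, matching expression, DNA and timing, with lipid reporters kept separate.

Check a negative by expressing constitutive 5-phosphatase IV without anchor for about 14 hours, against inactive enzyme and scaffold alone. Verify that a PI(4,5)P2 reporter detaches and a phosphatidylserine reporter stays. Loss only with active enzyme supports direct or indirect dependence.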